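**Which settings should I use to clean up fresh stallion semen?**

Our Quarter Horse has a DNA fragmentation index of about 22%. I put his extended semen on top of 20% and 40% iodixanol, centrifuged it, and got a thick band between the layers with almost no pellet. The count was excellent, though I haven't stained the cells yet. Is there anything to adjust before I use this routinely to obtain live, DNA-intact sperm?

**Best answer:** Change the layers. Your count is excellent because 40% iodixanol holds up nearly everything, including dead and DNA-fragmented sperm. It serves only as a cushion. Those cells part company with intact sperm at roughly 30% (1.163 g/ml), a step your tube lacks.

1. Combine 60% stock with isotonic buffer at 2:1 for 40%, and at 1:2 for 20%.
2. Add an equal volume of warm extender to gel-free semen. Mix that with an equal volume of stock to reach 30%.
3. Working upward, layer 2 ml each of 40%, semen mixture and 20%.
4. Run at room temperature for 20 minutes at 1,000 × g.
5. Remove the top band, which is rich in malformed cells, and aspirate the one where 20% meets 30%. Leave the lowest band alone, since the damage collects there.

Your yield will drop, probably to half or less, but fragmentation should drop too. Support for this comes from one laboratory and does not include pregnancy outcomes. Before making it routine, assay each band and the raw semen for fragmentation, viability, motility and morphology.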